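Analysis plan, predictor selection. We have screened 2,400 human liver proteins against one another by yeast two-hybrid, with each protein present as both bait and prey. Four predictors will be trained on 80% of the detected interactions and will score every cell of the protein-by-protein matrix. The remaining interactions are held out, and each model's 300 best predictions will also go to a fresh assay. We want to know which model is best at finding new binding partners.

We will first count the self-pairs in each top 300. Proteins bind themselves far more often than they bind a random other protein, so a model favoring the diagonal can win on held-out data while finding almost no partners. Retesting will not expose this, because real homodimers confirm. We will therefore remove self-pairs and training pairs from all candidates, drop self-interactions from the held-out positives, take a new top 300 and recompute precision. These lists go to the assay. Self-pairs will be scored separately, and only an off-diagonal lead will count as better partner finding.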